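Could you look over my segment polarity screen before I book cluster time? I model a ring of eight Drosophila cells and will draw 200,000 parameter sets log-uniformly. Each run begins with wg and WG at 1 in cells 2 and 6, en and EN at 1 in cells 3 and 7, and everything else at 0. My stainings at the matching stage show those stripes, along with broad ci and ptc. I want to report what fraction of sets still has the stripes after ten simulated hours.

Your stainings show ci and ptc, yet your simulated cells begin without them. While the repressor CN builds up from nothing, WG can switch on en in the wrong cells, and feedback locks in the error. Sets that could hold the stripes then fail, which can lower your fraction roughly sixfold.

Compute a new background for every draw. Take one cell with EN and HH at zero, set the derivatives of ci, CI, CN, ptc and PTC to zero, and solve. Use a root finder with several guesses to check uniqueness, since this subnetwork can oscillate under integration.

Put the solution in every cell except 3 and 7, where those five species stay at zero. Cells 2 and 6 get it too. Keep your stripe seeds, and leave the rest, including hh, at zero.

The size of the effect rests on one model, so run both starts on identical draws and report both fractions. Mention that steady state only approximates early expression, and that starting nearer the target makes the task easier.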